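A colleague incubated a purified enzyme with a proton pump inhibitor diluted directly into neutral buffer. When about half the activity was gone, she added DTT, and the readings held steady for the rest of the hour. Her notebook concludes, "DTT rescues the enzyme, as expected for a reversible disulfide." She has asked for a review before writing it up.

Withhold the word "reversible" until activity actually rises after DTT. Steady readings show only that DTT quenched the remaining drug. A disulfide is expected after acid activation, but drug kept neutral can leave an adduct that DTT cannot remove. The likely explanation is attack by cysteine on carbon 2 of the benzimidazole, giving a thioether.

First, repeat the work with acid-activated and unacidified drug at the same final pH. Use several excess concentrations, fit each curve to A(t) = A₀exp(−kt), and take the second-order constant from the slope of k against concentration.

Next comes the most important test. Withdraw aliquots near 75%, 50% and 20% activity, add DTT to 5 mM, and track them against a reaction without reductant. Judge recovery against the activity at the moment of addition, since even a flat line will outperform a control that keeps falling. Failure to recover at the earliest point argues against slowly accumulating damage.

Pair this with thiol counts before and after 15 minutes in 5 mM DTT. Modified protein may precipitate, so centrifuge, desalt and measure its concentration again. With Ellman's reagent in SDS and a 1 cm cuvette, divide ΔA412 by 13,600 times the molar monomer concentration. If thiols and activity both return, her disulfide is likely. If only thiols return, suspect structural damage. If both stay low, suspect a reduction-resistant adduct.

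Finally, look for unfolding by circular dichroism and dissociation by size exclusion, and reduce a denatured sample in case a disulfide is buried. Search tandem mass spectra of DTT-treated protein for benzimidazole-only and two-ring adducts, using shifts calculated for her drug. Use mutation to identify which modified cysteine matters.

Resistance has little documentation across enzymes, and the bond's identity is less certain still. For now, she can write that DTT stopped further inactivation without restoring activity.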